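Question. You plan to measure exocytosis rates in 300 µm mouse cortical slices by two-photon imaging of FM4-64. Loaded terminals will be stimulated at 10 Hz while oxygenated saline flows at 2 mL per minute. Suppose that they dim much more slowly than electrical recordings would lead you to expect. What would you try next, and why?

Model answer. The method assumes that released label is gone for good. Wherever it can rebind nearby, signal appears in places that have not earned it. In single-cell secretion assays, for example, wandering antibody marks the capture particles of non-secreting cells unless a soluble blocker catches it first.

Here, dye may stay on fused membrane and be internalised again, so healthy terminals would look sluggish. Evidence from cultures is mixed, and this needs testing in slices.

Destaining reflects exocytosis only if dye departs before retrieval. Faster flow removes only dissolved dye, so I would add about 1 mM Advasep-7 to scavenge it, from the wash through every train. If retention is responsible, destaining should accelerate. I would trust the rate once FM2-10, which unbinds more readily, destained no faster with scavenger present.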